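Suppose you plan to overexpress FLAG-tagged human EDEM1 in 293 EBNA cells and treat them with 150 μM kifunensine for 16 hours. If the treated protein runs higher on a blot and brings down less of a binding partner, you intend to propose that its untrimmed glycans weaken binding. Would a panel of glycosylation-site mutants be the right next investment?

The proposal assumes that the two forms of EDEM1 differ only in their N-glycans. Under these conditions, however, treated EDEM1 can still migrate more slowly after those glycans are removed. A mutant panel based on mobility alone could therefore overlook another change in the protein.

Test the assumption before cloning. Denature vehicle and treated lysates, and incubate each with and without PNGase F according to the manufacturer's protocol. Run all four samples on one gel, with the digests adjacent and containing similar amounts of EDEM1. If a gap remains, repeat with more enzyme or a longer incubation.

A gap that survives complete digestion shows that N-glycan mannose is not the whole explanation. Its cause is unknown. Delayed signal sequence cleavage is one possibility, and a modification that PNGase F leaves behind is another. The digest does not establish which change affects binding.

If the digested bands align, assign the shift to N-glycans and proceed with the mutants. If they stay apart, include an unidentified second change in your binding model before choosing constructs.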